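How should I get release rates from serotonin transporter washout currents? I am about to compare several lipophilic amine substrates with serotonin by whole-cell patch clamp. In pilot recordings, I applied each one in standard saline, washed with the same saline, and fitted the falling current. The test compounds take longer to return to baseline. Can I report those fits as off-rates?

Record at external pH 5.5 from the start, and end each application by switching within 100 ms into 100 µM cocaine, also at pH 5.5. Your current fits may reflect amine diffusing back out of the cell and rebinding. Acid reduces loading, but buffer washout can stay deceptively slow. Saturating blocker prevents rebinding and can remove the entire difference from identically treated serotonin. Matching rates leave the off-rate unresolved, while persistent slowness suggests slow release or a slow conformational step. Labs report mixed experiences, so test your compounds with and without blocker.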